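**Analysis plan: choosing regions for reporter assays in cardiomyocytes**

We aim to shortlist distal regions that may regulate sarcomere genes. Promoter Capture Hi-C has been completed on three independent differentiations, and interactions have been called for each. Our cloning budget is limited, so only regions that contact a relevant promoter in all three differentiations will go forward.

We will match each bait's calls within a tolerance chosen from nearest-call distances between replicates, starting at 20 kb, and require support in all three. Sparse sampling shifts peaks by several fragments, so demanding identical fragments would discard reproducible loops. Exact agreement ranges from under 10% (ChiCMaxima) to about 50% (GOTHiC), and higher values need not indicate better loops. Because experience varies between labs, we will compare both matching rules and inspect overlaid bait profiles. Shortlisted regions will need finer mapping before cloning, as 20 kb cannot resolve individual enhancers.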